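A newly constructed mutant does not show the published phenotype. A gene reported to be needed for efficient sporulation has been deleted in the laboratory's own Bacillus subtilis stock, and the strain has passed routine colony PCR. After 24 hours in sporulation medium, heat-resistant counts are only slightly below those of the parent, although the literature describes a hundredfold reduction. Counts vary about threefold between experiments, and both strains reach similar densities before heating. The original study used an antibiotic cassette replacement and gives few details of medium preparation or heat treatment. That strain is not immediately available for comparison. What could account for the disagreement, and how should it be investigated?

My first suspicion is a difference between the strains, but rule out a faulty assay too. Threefold scatter cannot hide a hundredfold defect.

1. The published phenotype may reflect cassette polarity, a secondary mutation or genetic background. Check the neighbouring genes, then test the BKE or BKK knockout from the Bacillus Genetic Stock Center in both 168 and your parent.
2. The defect may depend on conditions or be a delay. Compare Difco sporulation medium with Sterlini-Mandelstam resuspension, sampling about 8, 24 and 48 hours after sporulation begins.
3. Vegetative cells may be surviving. Heat small, well-immersed samples at 80°C for 20 minutes, with a spo0A or sigE mutant that should leave no survivors.
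4. Your mutant may retain the gene or carry a suppressor. Plasmid integration and excision, if you used it, can leave a copy elsewhere in the genome that flanking PCR misses. Sequence the junction, run PCR with both primers inside the deleted region, using the parent as a positive control, and test two independent isolates. Rebuild if the gene remains.

Start with the internal PCR and phase microscopy of a 24-hour culture. Plentiful phase-bright spores mean the mutant really sporulates, whereas few spores with high counts implicate the heating. Check the parent's absolute efficiency too, since a poor parent can mask the difference.

If the disagreement persists, request the authors' protocol and genomic DNA, and move their allele into your parent. A defect that transfers but is not complemented by the gene at amyE points to polarity.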